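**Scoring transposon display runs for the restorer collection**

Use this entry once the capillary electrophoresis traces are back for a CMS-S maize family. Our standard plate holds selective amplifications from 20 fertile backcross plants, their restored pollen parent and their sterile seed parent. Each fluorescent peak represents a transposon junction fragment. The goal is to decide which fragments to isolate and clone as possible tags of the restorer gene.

1. **Shortlist paternal peaks seen in 17 or more plants.** Only restored pollen sets seed, which enriches for new restoring mutations at many other genes. Even a flawless trace from a fertile plant can therefore lack the right peak. At a 5% exception rate, insisting on all 20 discards it nearly two times in three.

2. **Recalculate for other plates.** Allow the fewest absences whose cumulative binomial probability exceeds 95%. The 5% rate is only a working guess, so replace it as our genotyping records grow.

3. **Consult the pedigree when combining families.** A whole branch missing a peak may reflect one inherited mutation and counts once.

4. **Clone near matches as well as perfect ones.** A linked bystander can outscore the causal fragment.

5. **Recheck missing peaks with locus-specific PCR.** This distinguishes failed amplification from real absence.

6. **Cross true noncarriers to a known CMS-S heterozygote if the restorer is seed-lethal.** Roughly half defective kernels means allelism, which weighs against the fragment. A normal ear means another restorer, which does not. Without a seed phenotype, this cross cannot be scored from kernels.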